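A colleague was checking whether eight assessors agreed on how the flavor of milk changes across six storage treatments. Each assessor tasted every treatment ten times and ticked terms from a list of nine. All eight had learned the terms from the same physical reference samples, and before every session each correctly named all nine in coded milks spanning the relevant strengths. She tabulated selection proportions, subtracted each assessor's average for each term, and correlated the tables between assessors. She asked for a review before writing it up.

Her analysis is appropriate. Term-by-term correlation understates agreement when people have personal vocabularies, so that one records a change as "cardboard" while another records it as "stale." The change then falls in different columns, which subtracting averages cannot repair. In that situation, one calculates distances between treatments within each person's table and correlates the distances.

These assessors, however, learned their terms from common references and showed before each session that they applied them alike. A given column means the same thing in all eight tables, so the columns can be compared directly. She can finish as planned.

1. Keep one table per assessor, with six treatments as rows and nine terms as columns. Each cell is the number of ticks divided by ten.
2. Subtract each column's mean within each table. This stops a term that everyone ticks for every milk from counting as agreement about storage effects.
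3. List the 54 centered values in the same order for everyone. Calculate Pearson's r for each of the 28 pairs of assessors, and report the mean.
4. Obtain a jackknife confidence interval by omitting one assessor at a time. The pairs share people and are not independent observations.
5. Estimate chance agreement by repeatedly shuffling the treatment rows within each table and recalculating the mean.
6. Check repeatability by splitting each assessor's tastings of each treatment into random halves and correlating the two centered tables. Reliability for the full set is approximately 2r/(1+r).

If a repeatable assessor correlates poorly with the rest, she should look at which treatments and terms differ, since that person may be responding differently to those milks. The write-up should describe the reference training and the naming checks, because they justify matching the columns. No change of method is needed.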